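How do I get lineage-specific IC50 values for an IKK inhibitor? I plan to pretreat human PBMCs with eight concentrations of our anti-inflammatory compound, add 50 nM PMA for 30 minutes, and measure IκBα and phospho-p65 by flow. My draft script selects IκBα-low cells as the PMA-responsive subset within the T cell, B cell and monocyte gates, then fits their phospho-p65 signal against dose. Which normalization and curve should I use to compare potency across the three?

Remove the IκBα-low gate before fitting anything. Essentially all T and B cells activate NF-κB under your conditions, even with no ionomycin, so there is no responsive subset to isolate. Inhibited cells retain IκBα and would drop out of your gate, leaving the least inhibited cells and making the compound look weaker.

Monocytes need a separate series with 100 ng/mL ultrapure LPS for 30 minutes. They lack a robust PMA response here, so normalizing to it would mostly amplify noise.

For each donor and marker, take the median fluorescence of the entire lineage and calculate:

Percent response = 100 × (stimulated with drug − unstimulated vehicle) / (stimulated without drug − unstimulated vehicle).

This works for both falling IκBα and rising phospho-p65. Keep solvent constant, and fit a four-parameter logistic curve against log concentration. Label each IC50 with its stimulus, because a difference between monocytes and lymphocytes could reflect LPS versus PMA.

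Support for these response patterns is still narrow, so run the drug-free controls first. Confirm that the lymphocyte peaks move as a whole and that each shift comfortably exceeds replicate scatter.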